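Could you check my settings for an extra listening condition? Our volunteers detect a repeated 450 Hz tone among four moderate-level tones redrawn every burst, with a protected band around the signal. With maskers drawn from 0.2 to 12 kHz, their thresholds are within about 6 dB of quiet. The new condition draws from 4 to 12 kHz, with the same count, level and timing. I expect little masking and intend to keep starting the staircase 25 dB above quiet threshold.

Your lowest masker frequency is more than three octaves above the signal. Narrowing a sparse random masker can raise thresholds by roughly 20 dB when the remaining tones surround the signal and make it hard to pick out. Your change removes those neighbors altogether, so the 450 Hz tone should stand out easily, with negligible masker energy near its frequency.

Keep your starting level and existing limits. Measure quiet and masked thresholds as usual, and subtract the first from the second for each listener. Your expectation of little masking is reasonable.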